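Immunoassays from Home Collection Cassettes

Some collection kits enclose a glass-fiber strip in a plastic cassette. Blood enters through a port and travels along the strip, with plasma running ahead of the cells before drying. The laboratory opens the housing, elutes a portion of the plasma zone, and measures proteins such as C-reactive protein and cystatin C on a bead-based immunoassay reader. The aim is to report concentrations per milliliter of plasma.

Remove and discard the 5 mm of plasma zone nearest the red cells, then elute the next 15 mm as a single full-width piece. Measure from the red-cell edge itself, since its position in the housing varies. Area for area, the discarded band can release close to twice as much protein as the remainder, even when it looks clean. This difference is already present in the eluate, so the choice of detector cannot remove it. Farther out, recovery tapers gradually, which makes a long, consistently placed piece more reproducible than a punch.

Estimate plasma volume as area times a factor calibrated against matched liquid plasma. Assay total protein in each eluate as well. Where analytes rise or fall together among replicates, use corrected response = response × (mean total protein / this strip's total protein). Preserve uncorrected results, because the adjustment also removes true differences in total protein between people.

Support for this window is narrow and concerns consistency rather than absolute accuracy. For each new cassette, assay consecutive 5 mm segments and locate where uncorrected recovery levels off.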